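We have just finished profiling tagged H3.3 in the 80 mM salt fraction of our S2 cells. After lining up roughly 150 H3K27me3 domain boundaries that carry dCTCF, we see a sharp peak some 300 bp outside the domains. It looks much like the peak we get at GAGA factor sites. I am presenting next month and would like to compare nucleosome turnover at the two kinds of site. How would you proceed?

Call both peaks H3.3 enrichment, and measure turnover by pulse-labeling newly synthesized histones with CATCH-IT. Similar peaks can conceal opposite behavior: expect labeling above the flanks at GAGA factor sites, your positive control, but below them at dCTCF boundaries. Average each class separately, read the labeling at the H3.3 summit, and see whether any trough survives correction for nucleosome density. If that cannot be done before your talk, say that available labeling favors slower local replacement at these boundaries, though the support is only averaged profiles from one line.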